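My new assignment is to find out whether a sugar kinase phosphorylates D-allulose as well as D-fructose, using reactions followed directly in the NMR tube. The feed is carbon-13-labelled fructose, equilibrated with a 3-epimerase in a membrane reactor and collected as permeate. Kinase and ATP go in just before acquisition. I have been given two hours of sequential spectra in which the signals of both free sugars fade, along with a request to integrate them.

A quick integration could credit the kinase with a substrate it never touches. Any active epimerase in the permeate would turn allulose into fructose as fructose was phosphorylated, and both sets of signals would fade. Watching continuously does not reveal the route.

I need to assign the growing signals instead. Is there an allulose phosphate, or only a fructose phosphate? I must allow for overlap, and avoid counting the ring forms of one product as separate products.

The decisive control is permeate plus extra fructose, without kinase, observed for the same two hours. New allulose means active epimerase. Permeate alone would look static regardless, having already equilibrated. The precedent for carryover is just one sugar-nucleotide system, so my membrane may be fine. If it fails, I will try heat inactivation, verify that the sugars are intact, and repeat the control.

I will also give the kinase each pure sugar separately, balancing sugar loss against sugar phosphate and ADP, with a kinase-free blank. Allulose counts only if it yields product where epimerisation is excluded.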